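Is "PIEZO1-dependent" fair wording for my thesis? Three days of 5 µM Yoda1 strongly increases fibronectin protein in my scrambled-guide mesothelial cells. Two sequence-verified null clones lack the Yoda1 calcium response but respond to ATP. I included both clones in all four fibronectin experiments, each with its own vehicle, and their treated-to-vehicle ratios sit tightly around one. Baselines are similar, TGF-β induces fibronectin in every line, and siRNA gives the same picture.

Yes, that wording is fair, and you can analyse the experiment in the normal way.

The claim gets people into trouble when they show that a knockout loses its calcium response and then assume that a protein change days later must go too. Often it does, but sometimes part remains. The literature contains both outcomes, so each endpoint needs checking in the cells concerned. A remainder in a pool also needs validated null clones before anyone labels it off-target.

You measured three-day fibronectin directly in verified null clones, and the induction was gone. There is no inference from calcium to defend and no remainder to explain. The TGF-β response shows that the clones can still raise fibronectin, and the siRNA provides independent support.

Plot the fold changes with confidence intervals and report the genotype-by-treatment interaction, matched by experiment. Then write that fibronectin induction by 5 µM Yoda1 at three days required PIEZO1 in these cells. If you later add another marker or raise the dose, include the clones again.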